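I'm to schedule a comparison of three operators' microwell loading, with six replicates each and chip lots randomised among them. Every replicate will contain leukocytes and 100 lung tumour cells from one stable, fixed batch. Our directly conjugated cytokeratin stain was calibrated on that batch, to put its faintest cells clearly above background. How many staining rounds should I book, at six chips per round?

Chip lots might ordinarily confound the operators, but randomisation deals with that.

A fixed test strength applied to lung cells does make me hesitate. Settings inherited from a strong responder can render a weaker one invisible. Direct conjugates proved on bright cells may miss 90% of cytokeratin-poor ones, and I'd then need time for unlabelled primaries and a subclass-specific secondary.

But that requires a target dimmer than those used for calibration, and I have none. These are the same cells, and even the faintest clear the threshold.

I'll keep the one-step stain and book three rounds for the eighteen chips, with two from each operator per round.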